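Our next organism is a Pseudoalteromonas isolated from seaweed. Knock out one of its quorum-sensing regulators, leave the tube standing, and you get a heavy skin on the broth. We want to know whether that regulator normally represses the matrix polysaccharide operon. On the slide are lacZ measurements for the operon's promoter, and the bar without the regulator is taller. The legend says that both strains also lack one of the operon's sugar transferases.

Data like these come about for a practical reason. You divide reporter activity by optical density, clumps make optical density unreliable, and so somebody removes a matrix enzyme from every strain. The cultures turn smooth and the error bars shrink.

Unfortunately, that deletion may also change the effect you set out to measure. A regulator can look like a respectable repressor when synthesis is blocked and do next to nothing when the polymer is being made. We have too little evidence to say how common that is, or which way it would go in this isolate. Here is how you find out.

First, and above all, bring back the matrix producers. Give wild type and the plain regulator mutant the same reporter as the two strains on the slide. Any claim about normal biofilms must come from this new pair.

Second, assay the four side by side in standing tubes, since that is where the skin appears.

Third, deal with clumps when you harvest. Homogenize each entire culture and make sure repeat samples match. Calculate 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600) to get Miller units. Should lumps remain, lyse the cells completely and put every strain on a total protein basis.

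Fourth, give the fold change and the absolute difference for each pair. To ask whether the fold changes differ, take logs of the activities and test the interaction in a two-way ANOVA.

Fifth, interpret the pattern. Agreement makes the smooth strains acceptable substitutes in these conditions. An effect seen only without the transferase calls for rebuilding the strains to rule out secondary mutations. If it returns, you report that it depends on that background.

Sixth, if the intact pair shows little change, you still have a heavy skin to explain. Delete the genes for other matrix components and put reporters on their promoters. The skin may need our polysaccharide even though the regulator does its work somewhere else.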